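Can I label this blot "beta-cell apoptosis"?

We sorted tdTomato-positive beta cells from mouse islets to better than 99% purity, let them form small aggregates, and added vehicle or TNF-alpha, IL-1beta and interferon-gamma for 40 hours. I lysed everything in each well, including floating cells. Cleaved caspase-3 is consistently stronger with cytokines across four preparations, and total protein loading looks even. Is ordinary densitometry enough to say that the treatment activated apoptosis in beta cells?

Yes, ordinary densitometry supports that conclusion.

Attribution becomes a problem when the lysate comes from whole islets. Cytokines kill non-beta cells as well as beta cells, so a stronger band could come from either population. Streptozotocin raises the same issue, since it spares the other cells in cultured islets only within a narrow dose range. In those mixed preparations, you would need to measure each population's survival at the chosen dose.

You purified the beta cells before treating them. Essentially all the material in your lanes therefore comes from beta cells, and a trace of other cells is an implausible source for a strong, reproducible increase. You do not need an additional experiment to assign the signal.

Use exposures within the linear range, subtract background, and normalize each band to total protein in its lane. Compare cytokine and vehicle samples within each preparation, treating the four preparations as your biological replicates. Show the individual values and report increased caspase-3 cleavage in purified beta-cell aggregates, with the sorting purity stated in your methods.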